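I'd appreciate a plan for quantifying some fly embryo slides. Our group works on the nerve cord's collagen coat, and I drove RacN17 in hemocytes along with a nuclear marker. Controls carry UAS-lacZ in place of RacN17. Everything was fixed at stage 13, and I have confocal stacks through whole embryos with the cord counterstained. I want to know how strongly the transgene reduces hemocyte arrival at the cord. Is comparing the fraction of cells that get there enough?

Yes, that comparison answers your question. Divide cord-associated hemocytes by total hemocytes in each embryo, then compare genotypes with embryos as the replicates. Trouble arises when RacN17 embryos stand in for hemocyte-free ones in a condensation assay, since collagen IV from cells retained in the head appears to cause extra damage and inflate the shortening defect. You fixed at stage 13, before condensation starts, and migration itself is your readout. Later damage cannot affect those counts, so go ahead with the slides you have.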